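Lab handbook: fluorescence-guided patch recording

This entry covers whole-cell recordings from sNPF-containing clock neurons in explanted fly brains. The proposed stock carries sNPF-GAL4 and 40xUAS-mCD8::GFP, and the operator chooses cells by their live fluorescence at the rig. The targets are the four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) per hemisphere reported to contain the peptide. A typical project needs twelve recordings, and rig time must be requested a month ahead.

1. Budget on most hemispheres having no visible target. The peptide map suggests six, but sNPF-GAL4 rarely labels these cells. Expect about zero in females and under 0.5 of each class per hemisphere in males, even after antibody staining. Live fluorescence is unlikely to do better. A driver can capture only part of a gene's regulation, so a stronger reporter may barely help.

2. Run a fixed-tissue pilot in each sex before requesting the rig. Use the exact driver and reporter intended for recording. The figures above rest on thin evidence for one line, and establish neither a sex difference nor total absence.

3. Fix around ZT20 and stain for Timeless, PDF and GFP. Identify the clock cells first, then score GFP inside them. Starting from the green channel invites you to mistake a labeled neighbor for a clock neuron.

4. Inspect the mushroom bodies. If they are bright, the cross and stain worked, and repeating them is unlikely to reveal the missing cells.

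5. Calculate the dissections as k/(2rf). Here k is the number of cells needed, r is pilot positives per hemisphere, and f is the usable fraction of hemispheres. For illustration, twelve s-LNvs at r = 0.3 and f = 0.5 require forty brains just to find the cells. Allow more for dim live signal and failed seals.

6. Change drivers if r is near zero. PDF-GAL4 reliably marks s-LNvs. Other sNPF insertions or knock-ins may also serve, but each needs its own counts.

7. Test any GAL80 against a reliable driver, such as PDF-GAL80 against PDF-GAL4. Cells that were already dark cannot demonstrate repression.

8. Log animals, hemispheres, identified cells and positives so the next user can plan. If n brains are all negative, give 1 − 0.05^(1/n) as the 95% upper limit on the fraction with labeling. Write "GFP not detected," since the peptide may still be present.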